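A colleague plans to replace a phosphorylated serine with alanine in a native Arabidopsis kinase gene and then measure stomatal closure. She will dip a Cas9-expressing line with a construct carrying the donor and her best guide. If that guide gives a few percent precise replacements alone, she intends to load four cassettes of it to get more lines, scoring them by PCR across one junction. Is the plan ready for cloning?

A junction band appears whenever one arm recombines correctly, whatever happens at the other, so her screen could conceal a loss. At Arabidopsis ROS1, where one guide works well, three or four cassettes reduce precise knock-ins severalfold while junction positives remain plentiful. That decline is known from one locus, and results differ between labs, so she should dip one-cassette and three-cassette versions in parallel, counting only correct full-length alleles amplified from outside both homology arms. Provided her guide is efficient alone, she should make the kinase lines with one cassette meanwhile.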